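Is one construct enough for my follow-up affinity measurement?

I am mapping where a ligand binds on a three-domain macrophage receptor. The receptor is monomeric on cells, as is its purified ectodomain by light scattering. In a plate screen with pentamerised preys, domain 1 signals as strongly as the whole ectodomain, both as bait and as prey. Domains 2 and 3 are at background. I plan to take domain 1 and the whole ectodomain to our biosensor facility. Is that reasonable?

Confirming only the plate hits is the standard route, and its weakness is that it can throw away the right domain. That is a concern when a homodimeric receptor is cut up and its binding disappears. A fragment can then be negative in both orientations yet bind well by surface plasmon resonance (SPR), so all the fragments should go on the chip.

Your receptor is a monomer, however, so there was no dimer to disrupt, and its binding has plainly survived in domain 1. Your plan is reasonable.

Put about 150 response units of biotinylated tag-only control on a streptavidin chip, with molar equivalents of domain 1 and the ectodomain. Gel-filter the monomeric ligand just before use, since aggregates exaggerate affinity. Titrate from a tenth of the ectodomain's KD to ten times it, subtract the control, and fit the plateaus to R = Rmax × C / (KD + C), with C as ligand concentration.

If the affinities are similar, assign the main site to domain 1. For the other two, simply write that the plate assay detected no binding.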